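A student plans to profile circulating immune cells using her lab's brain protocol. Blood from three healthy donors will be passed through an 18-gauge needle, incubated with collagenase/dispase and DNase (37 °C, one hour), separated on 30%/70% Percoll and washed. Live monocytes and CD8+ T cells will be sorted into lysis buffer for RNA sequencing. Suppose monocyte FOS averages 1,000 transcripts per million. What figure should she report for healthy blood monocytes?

FOS is an immediate early gene. Its transcript is normally scarce in resting cells, but it rises within minutes of stress or receptor stimulation and often peaks at around 30 to 60 minutes. Cells in a 37 °C digest are alive and transcribing, so sequencing records their response to handling along with their original state.

Could that response be a large part of the 1,000 transcripts per million? Very plausibly. Monocytes respond readily to enzyme preparations, trace endotoxin and contact with plastic, and an hour is enough for FOS to rise tenfold or more, as a rough estimate. Agreement among the three donors would not help, because all received the same treatment, and there is no undigested sample from which to calculate a correction.

She should therefore report no figure for healthy blood monocytes from this experiment. The 1,000 describes processed cells, and the circulating level is probably much lower. Blood needs no digestion, so she should sort fresh samples quickly in the cold, ideally with transcription inhibitors, and run a digested aliquot alongside to measure the induction.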